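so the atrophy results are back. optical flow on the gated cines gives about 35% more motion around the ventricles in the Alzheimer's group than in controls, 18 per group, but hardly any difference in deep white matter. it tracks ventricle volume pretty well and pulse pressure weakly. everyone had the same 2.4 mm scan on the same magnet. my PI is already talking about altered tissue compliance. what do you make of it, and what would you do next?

My best bet is that much of the 35% reflects how optical flow responds to atrophied anatomy at 2.4 mm, so I wouldn't claim altered compliance yet. An identical protocol can still give different biases in differently shaped brains. The white matter result offers little reassurance, because there is hardly any texture there to track.

The likeliest cause is partial volume at the ventricle wall. With phase-based optical flow, voxels coarser than about 1.8 mm can inflate displacement, probably because CSF brightness changes in mixed voxels are read as motion. Larger ventricles change how much of that edge your region contains, so the bias need not cancel between groups. Next comes greater head motion in patients. The motion could also be real but reflect geometry, without any change in stiffness.

I would work in this order:

1. Plot displacement against ventricle volume by group, then fit group, volume, age and pulse pressure together. Controls following the same slope would point to anatomy, although adjustment cannot separate artefact from real motion, especially if the groups barely overlap.
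2. Exclude one and then two voxels next to CSF, and plot the effect against distance from the wall. A difference confined to the boundary is suspicious.
3. Rigidly register the phases using the skull, and compare ghosting, heart rate and rejected beats between groups.
4. Run the most telling test, which is to impose identical motion of 0.05 to 0.2 mm on everyone's structural scan, match the cine's contrast, resolution and noise, and run your pipeline. Include a version with no motion and fluctuating CSF brightness. Any group difference recovered is bias.
5. If the effect survives, rescan five to eight per group with DENSE, which measures displacement without needing edges, to check agreement. Phase contrast with a velocity encoding of about 2 to 5 cm/s is the fallback. In the same session, run the cine at both 2.4 mm and 1.2 to 1.8 mm. A group gap that shrinks with finer voxels points to resolution bias.

Tell your PI that you have greater apparent periventricular motion associated with ventricle size. A claim about tissue mechanics would need something like MR elastography, since displacement also depends on the driving pressure.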